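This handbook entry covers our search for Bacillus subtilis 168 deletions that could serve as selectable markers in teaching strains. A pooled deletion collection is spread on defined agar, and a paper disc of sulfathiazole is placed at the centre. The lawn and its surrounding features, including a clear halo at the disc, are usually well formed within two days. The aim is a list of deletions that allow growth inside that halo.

1. Book the incubator for at least a week and protect the plates from drying. Sulfonamide-resistant cells may stay partly inhibited near the disc, becoming visible days after the lawn is complete.

2. Prepare parent-only plates and keep them equally long, because spontaneous mutation and fading inhibition also produce colonies.

3. Photograph at 48 hours and enter any empty halo as "inconclusive". A sharp edge says nothing about whether slow colonies are coming. Neither does healthy growth without drug.

4. Count colonies inside the halos daily and subtract the mean parent count from the mean library count. Continue for at least seven days, and choose the endpoint from when this excess levels off. The one-week guide comes from E. coli on one medium, so these counts are your check on the timing in Bacillus.

5. Sequence colonies at that endpoint and shortlist genes found at least twice. Retest with the same incubation, since a shorter retest could reject real hits.

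6. Report a halo that stays empty as "no resistance detected under these conditions", because weak effects can still escape notice.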